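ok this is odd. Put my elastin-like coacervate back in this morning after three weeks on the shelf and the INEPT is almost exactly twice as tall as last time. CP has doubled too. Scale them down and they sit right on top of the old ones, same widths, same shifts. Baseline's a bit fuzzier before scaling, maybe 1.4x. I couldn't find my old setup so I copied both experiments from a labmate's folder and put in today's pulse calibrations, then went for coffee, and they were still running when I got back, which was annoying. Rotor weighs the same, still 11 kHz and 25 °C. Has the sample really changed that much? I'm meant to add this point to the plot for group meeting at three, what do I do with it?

Your sample almost certainly hasn't changed. Your labmate's experiments probably use twice as many scans, which gives twice the signal, 1.4 times the noise and a run that outlasts your coffee.

Compare the scan counts in the old and new datasets (NS in the acqus file on Bruker, stored with each spectrum). If they differ twofold, halve today's integrals and plot the point, noting that intensities are normalised per scan. While there, check that receiver gain, recycle delay, contact time and processing match. If the counts turn out equal, show the CP to INEPT ratio for now.

At three, you can report no detectable change after three weeks. Next time, copy the experiments from your original dataset, which holds your old setup.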